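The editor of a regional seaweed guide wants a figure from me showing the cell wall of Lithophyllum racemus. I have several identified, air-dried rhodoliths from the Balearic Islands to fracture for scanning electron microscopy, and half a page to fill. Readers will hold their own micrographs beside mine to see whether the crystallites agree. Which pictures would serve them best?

Ordinarily I'd print the sharpest rhomboids and call them typical, but readers looking at another tissue might then reject a good match. Within one L. racemus, the primary crystallites are crisp rhomboidal plates in the hypothallus and irregular in the perithallus, as they often are in the epithallus.

Published experience varies from lab to lab, so my rhodoliths get checked first. I'll capture walls between neighbouring filaments in the three tissues, sharing a fracture and magnification, then shuffle the unlabelled images, score them and compare how often rhomboids stand out.

The figure needs representative face-on views of the outer wall layer from each tissue. For hypothallus, I'll seek prostrate cells above an old conceptacle.

My caption will tell readers to match tissues and accept clear rhomboids in the usual epithallial and meristem walls. Where those are vague, it will suggest trying the hypothallus before deciding that plates are missing, without promising a better identification. I'll ask the editor for three panels, each named by tissue.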